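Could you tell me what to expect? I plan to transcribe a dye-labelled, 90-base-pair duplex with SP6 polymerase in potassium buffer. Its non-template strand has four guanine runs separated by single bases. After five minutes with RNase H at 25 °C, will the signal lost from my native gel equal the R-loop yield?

You are letting one reagent define a mixed population, and any member that responds weakly will go uncounted. The lectin IB4 does this in mixed brain cultures, lighting up round microglia while missing branched ones.

I suspect your figure will be low. Your displaced strand could form a short-looped G-quadruplex, and with T7 polymerase such R-loops can partly resist gentle digestion. SP6 may differ, and labs' results already conflict, so compare digestion time courses at 25 and 37 °C.

If two shifted bands appear, report their combined share of the undigested lane. Verify them first: replacing GTP with 1 mM ITP plus 4 mM GMP should abolish both, 7-deaza-GTP plus GMP should abolish only the slower, and untranscribed, quadruplex-folded DNA should run well ahead of either.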